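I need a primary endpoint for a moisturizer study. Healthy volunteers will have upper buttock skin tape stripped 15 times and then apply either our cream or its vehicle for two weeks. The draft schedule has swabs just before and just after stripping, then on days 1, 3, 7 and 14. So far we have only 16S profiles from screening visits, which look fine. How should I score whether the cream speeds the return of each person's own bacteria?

The obvious score is distance from the swabs taken before and after stripping, but your second swab is unlikely to contain a usable community. By about 15 strips, bacterial DNA at this site is generally undetectable. You would be measuring distance from contaminants, so both arms could look unrecovered even if the cream worked. Using only the first swab can understate recovery too, because by day 14 the community tends to resemble the deeper stratum corneum.

Keep 15 strips for the injury, and move the deep baseline to about 10.

1. Before enrolling, run 16S qPCR after 0, 5, 10 and 15 strips with your own tape and operator. Support for these counts is thin and varies between labs, so use the deepest level that reliably beats your blanks.
2. On day 0, outline three 2 cm² patches on one buttock and give them 0, 5 and 10 strips, adjusted to that pilot. Swab each straight away with about 50 firm strokes of a moistened swab, once only.
3. On the opposite buttock, make four 15-strip wounds without swabbing beforehand, and start the assigned product.
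4. At each of your four visits, sample a wound that has never been swabbed, since earlier sampling could remove returning bacteria. Include an intact, untreated patch to gauge drift.
5. Extract air-exposed swabs with the samples and require each baseline to exceed them. Expect little DNA, and test any pre-amplification for distortion.
6. Compute weighted UniFrac from every follow-up to that volunteer's surface and deep baselines.

For the endpoint, compare the arms' distance trajectories using a model with treatment, day, their interaction and a random effect for volunteer. Specify beforehand which baseline is primary, and report both. An earlier fall in distance with cream would support faster recovery toward that baseline, although two weeks may be too short to see the surface composition return.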